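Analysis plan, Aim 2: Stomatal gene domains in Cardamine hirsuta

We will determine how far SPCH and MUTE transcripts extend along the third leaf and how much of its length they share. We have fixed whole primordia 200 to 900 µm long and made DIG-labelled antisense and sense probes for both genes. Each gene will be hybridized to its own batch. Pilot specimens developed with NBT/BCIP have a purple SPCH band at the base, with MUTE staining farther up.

The customary analysis takes the edge of the purple precipitate as the domain boundary. However, NBT/BCIP can miss isolated SPCH cells beyond the strong basal zone, which would shorten the domain and understate its overlap with MUTE. All boundaries will therefore come from tyramide-amplified fluorescence, even though the genes are probed separately.

After stringency washes, we will quench endogenous peroxidase with hydrogen peroxide and block. Specimens will receive mouse anti-DIG and then peroxidase-conjugated goat anti-mouse, with washes after each. Alexa Fluor 488 tyramide development will be titrated to leave sense controls blank. Following two days in ClearSee with 1% Calcofluor White, we will collect base-to-tip confocal stacks.

A positive cell must contain clustered dots and lie in the epidermis in orthogonal views. For at least twelve primordia per gene, we will plot each cell's relative position (distance from base divided by primordium length) against primordium length. Shared ranges will be reported as regional overlap only.

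Evidence for missed domains is limited and qualitative, so we will check the pilot boundaries against fluorescence and apply no correction factor.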